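A fly biologist would assume that an antibody listed against a domain common to several versions of the protein Mmp1 detects them all. Yet one version gives no band, probably because the antibody really binds a neighbouring stretch that this version lacks. A test responds to one small feature, however broad its label.

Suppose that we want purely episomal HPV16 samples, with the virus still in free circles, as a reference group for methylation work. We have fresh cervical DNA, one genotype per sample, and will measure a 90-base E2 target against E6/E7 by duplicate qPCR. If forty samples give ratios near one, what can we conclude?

Here too, a local probe stands for a whole class, and members lacking its feature go unrecorded. The splice versions correspond to integrants broken at different places, and the binding site to those 90 bases. Breaks elsewhere leave the ratio normal, so integrants could contaminate the reference group. We can conclude only that no E2 disruption was detected.

An amplicon reports only damage that interrupts it. Cover E1, E2, E4/E5, L2 and L1 with five amplicons of 1–2 kb, leaving minimal gaps, and divide each count by that of a similarly long E6/E7 reference. Admit a sample as presumed episomal only if its lowest ratio exceeds 0.9, a cutoff to be checked on intact controls.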